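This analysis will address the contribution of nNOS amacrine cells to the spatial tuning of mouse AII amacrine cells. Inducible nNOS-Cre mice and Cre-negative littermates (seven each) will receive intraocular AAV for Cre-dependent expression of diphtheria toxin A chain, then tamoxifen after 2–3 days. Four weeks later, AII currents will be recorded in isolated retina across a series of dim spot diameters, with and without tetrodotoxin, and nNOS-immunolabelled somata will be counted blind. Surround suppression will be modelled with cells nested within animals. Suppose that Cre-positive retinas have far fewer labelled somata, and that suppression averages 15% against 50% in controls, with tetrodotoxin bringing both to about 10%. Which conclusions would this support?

The main alternative to consider is that the ablation also kills neighbouring amacrine cells, which counting nNOS somata would miss. To explain your result, that damage would have to remove most of the spike-dependent surround. This is unlikely, because the A chain lacks the toxin's receptor-binding and translocation domains, so material released by dying cells enters neighbours very poorly. The targeted cells are also sparse, and your Cre-negative littermates control for injection injury, tamoxifen and Cre-independent expression.

A weakened centre response could also distort the suppression index, but a general loss of responsiveness would tend to shrink responses to all spot sizes. Similar small-spot amplitudes in your existing recordings would settle that.

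The results would therefore support the conclusion that nNOS amacrine cells are required for most of the tetrodotoxin-sensitive surround suppression of AII cells under these dim conditions. That component falls from about 40 percentage points to about 5, consistent with ablation and tetrodotoxin interrupting the same spiking pathway. The shared 10% remainder is independent of tetrodotoxin-sensitive spikes and apparently spared. The experiment would not identify the nNOS subtype responsible, distinguish GABA from nitric oxide signalling, or separate direct inhibition of AIIs from inhibition of their bipolar inputs.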